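How dead is "dead"? Put negative charges in the cargo groove of the carrier TRC40, and ordinary passengers fall off. Some unusual ones remain, possibly through electrostatic attraction, and you might wrongly decide that they never used the groove.

Or set speech software to erase the wobble from a speaker's vowels. Much still reaches the headphones, probably through processing errors, so you might wrongly decide that corrections don't need hearing. Both interventions promise more than they deliver.

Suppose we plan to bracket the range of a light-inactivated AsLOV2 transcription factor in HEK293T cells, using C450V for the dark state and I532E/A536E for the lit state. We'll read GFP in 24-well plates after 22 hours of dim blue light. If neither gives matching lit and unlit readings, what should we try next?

Again we're trusting labels, and activity that outlives its label looks like something else. Our mutants are the groove and the software, and accumulating GFP may magnify what they leave. Both would dim, tempting us to blame phototoxicity.

In fact, both can still switch about twentyfold overnight, against wild type's roughly 150-fold. For the dark state, move to Q513L, which can eliminate the response. Results vary between labs, so test it beside the parent and the insert-free factor, lit and unlit, for all 22 hours. Subtract autofluorescence, and demand a ratio near one with output like the parent's in darkness.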